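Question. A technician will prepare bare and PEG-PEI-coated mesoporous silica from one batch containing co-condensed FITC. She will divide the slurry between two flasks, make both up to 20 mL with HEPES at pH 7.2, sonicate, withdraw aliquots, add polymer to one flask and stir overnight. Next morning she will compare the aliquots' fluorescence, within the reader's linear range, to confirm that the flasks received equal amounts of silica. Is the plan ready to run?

Model answer. Light is being used to compare quantities in a treated and an untreated preparation. Such comparisons fail when the treatment alters how much light each unit gives. Adsorbed PEG-PEI can do this, making these particles around 5 to 20 times fainter even though its charge suggests the reverse. A coated sample would make its flask seem underfilled.

The polymer can only affect particles that it has met, and both aliquots leave the flasks before it is added. They therefore hold the same bare material in the same buffer, with the same brightness per milligram.

The plan is ready. She should resuspend the aliquots, read them at one gain, subtract the buffer blank, and accept agreement within pipetting error as evidence of an even split.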